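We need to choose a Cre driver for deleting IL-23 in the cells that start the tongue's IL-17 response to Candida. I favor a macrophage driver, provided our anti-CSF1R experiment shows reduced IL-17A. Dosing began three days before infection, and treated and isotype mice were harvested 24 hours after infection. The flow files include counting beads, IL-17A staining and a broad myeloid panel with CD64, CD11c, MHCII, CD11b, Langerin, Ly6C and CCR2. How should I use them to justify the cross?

Establish which cells disappeared before ordering mice. In this setting, expect Langerin⁺ dendritic cells to be largely gone and Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells to persist at about control numbers. Reduced IL-17A would then point toward a driver targeting Langerin⁺ cells.

Check that your digestion released intraepithelial cells, since routine protocols can miss them. Regate live CD45⁺CD11c⁺MHCII⁺ events by Langerin and CD11b, separate Ly6C⁺CCR2⁺ recruits, and compare bead-based counts with the infected isotype group. Do not assign lineage by CD64. Tongue Langerin⁺ cells carry plenty of it despite expressing the dendritic cell factor Zbtb46, so their loss can masquerade as macrophage loss.

If the loss is selective, test those cells first. They supply IL-23, IL-1β and IL-6, and their absence would be the leading explanation for fewer IL-17A-producing αβ T cells, γδ T cells and innate lymphoid cells.

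Present the cross as a test of that hypothesis. The supporting evidence is narrow, partial macrophage loss remains possible, and blockade might change how surviving cells behave.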